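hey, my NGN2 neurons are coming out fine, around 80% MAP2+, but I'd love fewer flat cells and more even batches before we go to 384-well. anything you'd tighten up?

That's a decent starting point. The flat cells are most likely ones that induced NGN2 weakly and kept dividing, so I'd tighten selection first.

1. Start with compact, undifferentiated cultures within a fixed passage window, seed counted single cells, and use fresh dox, typically 2 µg/mL.

2. If your construct allows it, select with puromycin for 48 to 72 hours, starting a day after induction. Around 1 to 2 µg/mL is common, but run a kill curve.

3. If flat cells persist, try 1 to 2 µM Ara-C for 24 to 48 hours around days 4 to 6. It can stress neurons, so use the lowest effective dose, before adding any astrocytes.

4. Make one large batch and freeze it at day 3 or 4. Checking one vial and screening from the rest is probably your biggest gain in consistency.

5. Pilot 5,000, 10,000 and 15,000 cells per well on poly-ornithine and laminin. Strain out clumps, keep the suspension mixed, and rest plates for 20 minutes at room temperature before incubating.

6. Fill the outer wells with PBS and use slow half-medium changes, since neurons peel easily in 384-well plates.

If flat cells increase with iPSC passage, suspect transgene silencing and go back to an early vial or reclone. Track MAP2+ cells and Ki67+ cells per well through to your assay day, since a few dividers can take over.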